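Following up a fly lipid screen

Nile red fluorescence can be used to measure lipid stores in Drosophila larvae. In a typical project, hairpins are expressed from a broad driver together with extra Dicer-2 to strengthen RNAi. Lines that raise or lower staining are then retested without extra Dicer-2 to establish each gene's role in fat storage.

The first instinct is to accept only smaller versions of the original effects. Yet changing the depth or tissue reach of silencing might reverse a few, even strongly. This possibility rests on limited worm evidence, so check it directly. Measure both backgrounds together, calculate log2(knockdown / matching control), and test in both directions. Treat confidence intervals on opposite sides of zero as a distinct result to be repeated. Then weaken knockdown in the Dicer-2 background. If the direction switches, depth is the likely explanation. If it persists, compare tissue-specific drivers.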